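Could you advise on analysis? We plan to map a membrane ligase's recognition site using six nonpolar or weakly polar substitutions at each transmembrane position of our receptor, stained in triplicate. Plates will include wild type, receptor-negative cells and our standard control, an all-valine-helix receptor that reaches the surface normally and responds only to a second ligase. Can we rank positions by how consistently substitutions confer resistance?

Reading requirements from small changes can mislead, because an altered piece may obstruct a process that never needed the original. A helix that only has to be permissive can yield an entire false motif that way.

For that to happen, though, the ligase must be able to act without the native helix sequence. Your control shows that a featureless helix won't do, despite reaching the surface and serving another ligase. You therefore have independent support for a requirement, and point mutants are the right way to locate it. Rank as planned, favouring positions where nearly every substitution impairs downregulation, with further effects three, four and seven residues away.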